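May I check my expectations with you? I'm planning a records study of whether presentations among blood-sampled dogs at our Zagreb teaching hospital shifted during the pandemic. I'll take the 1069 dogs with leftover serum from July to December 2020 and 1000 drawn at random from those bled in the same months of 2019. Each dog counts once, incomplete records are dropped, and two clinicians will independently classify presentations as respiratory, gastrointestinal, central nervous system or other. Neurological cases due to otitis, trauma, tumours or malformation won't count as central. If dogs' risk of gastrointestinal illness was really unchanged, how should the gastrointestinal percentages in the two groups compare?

They should be about the same, assuming dogs were brought in and bled for broadly similar reasons. If, say, 15% are gastrointestinal, about a thousand dogs per year gives a standard error on the difference of roughly 1.6 percentage points, so a gap of up to three points would be unremarkable.

Could age or sex upset that? It's the same hospital in the same months, a year apart, so I'd expect similar mixes. Even if young dogs' share rose by ten points, and their gastrointestinal percentage were ten points above the others', the total would move just one point. Sex would matter less still. I'd expect a near tie.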